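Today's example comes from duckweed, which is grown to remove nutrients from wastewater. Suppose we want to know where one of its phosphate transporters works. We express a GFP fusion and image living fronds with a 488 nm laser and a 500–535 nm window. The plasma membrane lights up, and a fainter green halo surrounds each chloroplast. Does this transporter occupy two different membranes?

Before choosing a membrane, we must show that the halo is GFP. You might object that chlorophyll glows red and fills the organelle. Yet chloroplast autofluorescence also turns up in this green window, sometimes as a convincing outline. Sharper imaging will not remove it. Overlap with an envelope marker or an intact fusion on a blot cannot tell us what emitted the light.

Begin with untransformed fronds, keeping power, gain and display identical. Any halos there are background.

Next comes the measurement that matters most, fluorescence lifetime imaging in the green channel. Select three regions: the halo, the labeled plasma membrane and the chloroplast interior. GFP typically has a lifetime of 2–3 ns, and autofluorescence is usually shorter-lived, but let your own cells supply the reference values. Without lifetime equipment, collect spectra and unmix them against GFP and unlabeled chloroplasts.

Then scan excitation and emission wavelengths, and reimage where GFP is strongest relative to background. Try starting at 482 nm with detection at 525–542 nm. Make sure the plasma membrane stays bright. If the halo vanishes while that reference persists, or if it lacks GFP's lifetime, treat it as autofluorescence.

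Should the halo pass, use markers or immunogold labeling to separate the envelope from neighboring membranes and cytosol. Envelope proteomics adds little, since plasma and vacuolar membranes can contaminate the fractions.

Until then, report the plasma membrane, call the halo possible autofluorescence, and infer nothing about phosphate entering chloroplasts. Even a confirmed location would not prove transport.

The evidence for this artifact is limited and qualitative, so measure its brightness in your own fronds on your own microscope. Remember, too, that some proteins really occupy the envelope, and a negative image cannot exclude a small amount.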